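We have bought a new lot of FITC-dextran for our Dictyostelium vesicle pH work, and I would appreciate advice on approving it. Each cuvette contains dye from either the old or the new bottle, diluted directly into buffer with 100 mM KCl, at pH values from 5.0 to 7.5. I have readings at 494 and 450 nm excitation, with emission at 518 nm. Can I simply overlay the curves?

Your readings arise from dissolved fluorescein gaining or losing protons according to the buffer's pH. Salt becomes a concern when isolating the vesicles themselves, which may aggregate and turn less acidic above about 25 mM monovalent ions. Experience varies among groups, so check that against low-salt sucrose buffer when you next prepare some.

These cuvettes hold dye straight from the bottle, with no membranes to clump and no gradient to lose. Go ahead: subtract buffer blanks, plot the 494/450 ratio against pH, and see whether the lots agree within replicate scatter.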